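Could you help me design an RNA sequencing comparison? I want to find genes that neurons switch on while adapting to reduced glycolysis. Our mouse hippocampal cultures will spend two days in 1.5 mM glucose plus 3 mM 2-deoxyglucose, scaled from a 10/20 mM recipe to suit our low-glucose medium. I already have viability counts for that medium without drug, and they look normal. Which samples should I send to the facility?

Settle the medium before sending anything, or your adaptation genes may reflect dying cells. Scaling both sugars down can increase death despite reducing the drug, and drug-free viability will miss this.

Run glucose/2-deoxyglucose at 10/20, 5/10 and 1.5/3 mM, each beside a same-glucose control with mannitol substituted. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei at 48 and 72 hours in independent preparations, because the safe boundary is uncertain. Sequence a mixture with no excess death and confirmed inhibition, most likely 10/20 mM, together with its control.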